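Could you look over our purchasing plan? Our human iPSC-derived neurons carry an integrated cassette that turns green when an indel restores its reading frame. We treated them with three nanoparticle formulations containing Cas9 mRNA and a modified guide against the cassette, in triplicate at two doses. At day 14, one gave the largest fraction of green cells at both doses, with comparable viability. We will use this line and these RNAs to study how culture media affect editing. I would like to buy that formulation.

Your choice is sound. Fluorescence can mislead when particles are screened with GFP mRNA and then reloaded with Cas9 mRNA and guide, because formulations can change places when their cargo changes. Your particles already contained the RNAs you intend to use, and your neurons turn green because they have been edited. You have therefore ranked the formulations on the outcome you care about.

I would proceed with the ordinary purchasing steps.

1. Take forward the formulation with the highest green fraction. Its lead at both doses and its comparable viability support that decision, and two weeks is a suitable interval for neuronal editing.
2. Confirm its performance with a fresh particle batch on the next differentiation, as you would before any large order.
3. Buy it, and keep the RNA ratio, dose, cell density and readout day fixed across your media conditions.

Report the measurement as the fraction of reporter-positive cells, since only some indels restore the frame. There is no need to reopen the formulation screen for this project.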